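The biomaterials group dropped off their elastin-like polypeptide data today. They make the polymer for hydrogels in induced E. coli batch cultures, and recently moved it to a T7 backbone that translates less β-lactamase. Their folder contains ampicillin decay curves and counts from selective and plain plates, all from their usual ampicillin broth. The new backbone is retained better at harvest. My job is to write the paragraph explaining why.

What did the swap actually change? The broth keeps its ampicillin longer, and each carrier makes less marker protein. Either could improve retention, and every flask in this folder has both changes. I am tempted to ignore the second because the polymer looks so much more expensive to make, but that doesn't show that the marker's cost is negligible. I need cultures in which selection is impossible.

First, I'll grow each backbone in plain broth and ampicillin broth, with induced and uninduced replicates of each. Washing the inocula will limit drug carryover. The uninduced flasks will tell me whether production drives the loss.

Second, I'll sample when inducer goes in, every few hours afterward, and the following morning. By morning both populations may be mostly plasmid-free, so that sample alone could conceal a real delay.

Third, I'll calculate retention as selective colonies over plain colonies, corrected for dilution. The agar must kill the empty host while recovering all carriers. The weak marker may need 20 µg/mL, since 100 µg/mL can kill cells that still have it.

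Fourth comes the deciding calculation. I'll take new retention minus old retention, once for ampicillin broth and once for plain broth. If the differences agree, longer selection is not the explanation. If the difference falls or disappears in plain broth, selection has a role.

Fifth, I'll read from the drug measurements how long each culture stayed above the host's minimum inhibitory concentration. A half-life projection can miss in either direction. If inhibition ends before or soon after induction, most polymer is made without selection.

My draft will propose reduced burden and describe drug stability separately. Evidence across products is thin, so these flasks must show whether the polymer follows the pattern. Even matching gains would leave burden an inference, and I won't claim more polymer unless someone measures it.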